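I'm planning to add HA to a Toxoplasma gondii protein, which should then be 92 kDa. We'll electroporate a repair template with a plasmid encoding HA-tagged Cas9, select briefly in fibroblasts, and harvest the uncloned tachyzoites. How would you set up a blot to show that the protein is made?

Your tool and your target share a label, leaving only mobility to distinguish them. Anything that the procedure adds at the expected position will be scored as success. Plant engineers face this when an enzyme meant to increase the compound taxadiene raises a native substance that emerges from the column almost simultaneously. Plants given that enzyme alone expose the mistake.

For you, leftover Cas9 could make failed tagging look successful. In Plasmodium falciparum, pDC2-derived 3xHA-Cas9 can survive brief selection and give bands near 168 and 95 kDa, the latter presumably a fragment. I can only suspect this in Toxoplasma, where sizes may differ, but untransfected parasites couldn't reveal it.

Change one of the tags if you can. Otherwise, run your population beside both the parent and parasites expressing that Cas9 without your tagged protein. Full-length Cas9 must be visible in this control for it to count. Use a long run, image the full membrane, and look for a band that only your edited population has. If there's overlap, confirm with an antibody against the protein itself.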